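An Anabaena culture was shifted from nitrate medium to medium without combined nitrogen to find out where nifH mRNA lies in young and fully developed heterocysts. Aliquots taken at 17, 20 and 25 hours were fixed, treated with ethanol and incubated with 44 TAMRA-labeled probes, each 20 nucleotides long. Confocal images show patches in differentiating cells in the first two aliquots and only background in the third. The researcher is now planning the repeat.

Carry the repeat through to about 48 hours, and identify mature cells by their appearance, whether or not they label. The reason follows from how an image forms.

Write a heterocyst's brightness at age t as

I(t) = B(t) + g × A(t) × M(t),

where B is autofluorescence, g is a detection constant, A is probe access and M is the amount of message. A cell at background tells you only that A × M is small.

Ending at 25 hours assumes that this product stays small. Yet A need not keep falling. The newly completed envelope probably resists ethanol treatment, then grows leakier. Even constant M could thus produce bright, blank and bright samples, mimicking expression that stops and restarts. Each term suggests a step.

1. To catch A recovering, sample at 17–20, 24 and 48 hours. Try 30 and 40 hours too, since the start of recovery is unknown.
2. To keep treatment from adding variation, always follow formaldehyde with 70% ethanol for one hour at room temperature, 3–5 hours at 4°C and one further hour at room temperature.
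3. To hold g constant, use fixed settings with 561 nm excitation, collecting probe light at 565–580 nm and pigment light at 660–700 nm.
4. Because culture age differs from cell age, stage each cell. Proheterocysts have diminished pigment, while mature heterocysts also have thick envelopes. Record the labeled share of each class at each time, without presuming that late positives are young.
5. Estimate B from unprobed heterocysts at matching stages, and regard intensities as semiquantitative. Confirm specificity with a mutant missing the probed region.
6. Separate A from M using a ribosomal RNA probe and an independent nifH assay.

Then compare localization between stages. The schedule rests on one strain and protocol, and the permeability change is an inference. Restrict conclusions to the mature cells that label, which may be an aging subset.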